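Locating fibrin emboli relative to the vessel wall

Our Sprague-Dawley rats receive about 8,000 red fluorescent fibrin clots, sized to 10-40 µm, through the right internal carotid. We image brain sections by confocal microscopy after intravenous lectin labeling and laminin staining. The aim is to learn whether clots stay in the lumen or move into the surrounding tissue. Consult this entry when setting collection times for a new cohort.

Collect fibrin samples during the first hours, and use polystyrene beads for any extravasation series lasting days. Schedules borrowed from mice can yield nothing to score, because rats may have no detectable clots in either vessels or parenchyma after 24 hours.

1. Run a pilot at 0, 1, 3, 6 and 24 hours. Rapid loss is thinly documented and may not apply to lysis-resistant preparations. Time zero establishes that clots arrive and stay fluorescent through processing.
2. Add a fixed, small number of beads in a separate color. Reject bead-poor brains, since a failed injection mimics clearance. Avoid large doses, as beads cause occlusion and leakage.
3. Tally both particles in each section and normalize the clot-to-bead ratio to its time-zero value. This estimates retention, though fragments can raise it. Choose final times that leave enough clots to classify.
4. Record each clot as luminal, extraluminal within laminin, or beyond laminin. If there are none, state the volume searched and leave proportions undefined.
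5. Interpret beads without fibrin as supporting clearance by an unknown route, because clots could degrade before or after crossing the wall.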